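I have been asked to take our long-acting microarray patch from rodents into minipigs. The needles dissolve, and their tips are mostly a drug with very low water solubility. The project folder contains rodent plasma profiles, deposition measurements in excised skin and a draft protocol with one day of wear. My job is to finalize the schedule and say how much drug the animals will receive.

My first instinct is to keep the single day and shave a little off the rodent dose. But that assumes the tips have come off by then. The excised skin was sitting in buffer, and rodent skin is thin. A minipig has thick skin that won't sweat under a dressing, so these tips might need days. If I peel the patch off early, I take the depot with it, and my estimate could be over twenty times too high.

So I need living minipigs to settle the wear time. I'll pilot the finished patch and dressing for one, two and four days. If there's no budget for a pilot, those become arms of the main study.

I'll look at each spent patch microscopically and measure the drug on it, on the dressing and in surface wipes. Standing tips and a large residue would tell me to try longer. Shallow penetration could look the same, so I should ask about imaging the needles in place.

For plasma, I want a sample just before removal, several shortly after, one daily for a week and then one weekly. A rapid fall to nothing would suggest I left little behind. Even a real depot may run out much sooner than in rodents.

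I also need intravenous data. With AUC as the area under the plasma curve, my absorbed fraction is (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). I'll assay the treated skin for anything unabsorbed. Subtracting residue from load is tempting, but it counts every loss as delivery, so I'll quote it only as an upper limit.

I'll settle on the shortest wear the animals tolerate that clears the tips, flattens the residue curve and keeps drug circulating afterward. Until then, the assay must handle delivery from below 1% to roughly 60%. Two days is just my opening guess, because the evidence is sparse and the water explanation is unproven.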